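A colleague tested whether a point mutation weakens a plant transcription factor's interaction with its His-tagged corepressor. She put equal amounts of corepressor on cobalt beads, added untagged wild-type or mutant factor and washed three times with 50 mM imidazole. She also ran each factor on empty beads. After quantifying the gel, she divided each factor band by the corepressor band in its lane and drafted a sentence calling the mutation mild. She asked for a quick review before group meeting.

**Review.** Recalculate before calling it mild. Wild-type factor may help the corepressor stay on cobalt through those washes, enlarging its own denominator and making the mutant look closer to normal.

Subtract each factor's empty-bead signal from its pull-down signal, then divide the mutant remainder by the wild-type remainder at the same dose. Your equal inputs already provide the basis for comparison. Show recovered corepressor in its own panel, and repeat with a corepressor-only tube. Restore your original ratio only if adding either factor leaves corepressor recovery unchanged across repeats.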